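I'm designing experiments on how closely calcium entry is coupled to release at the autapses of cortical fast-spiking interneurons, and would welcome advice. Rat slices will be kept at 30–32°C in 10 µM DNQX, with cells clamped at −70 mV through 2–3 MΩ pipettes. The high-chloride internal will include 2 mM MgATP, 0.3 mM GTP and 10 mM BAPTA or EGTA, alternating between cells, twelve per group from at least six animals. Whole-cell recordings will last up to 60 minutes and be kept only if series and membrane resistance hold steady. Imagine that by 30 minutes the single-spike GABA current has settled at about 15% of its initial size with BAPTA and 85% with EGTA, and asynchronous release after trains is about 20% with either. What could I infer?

I start from the fact that BAPTA and EGTA have similar calcium affinities, but BAPTA binds roughly forty or more times faster. At 10 mM, BAPTA can intercept calcium within tens of nanometres of a channel, whereas EGTA mainly catches calcium that travels farther or lingers.

My main worry would be rundown, since prolonged dialysis can reduce release without any help from a chelator. To explain the BAPTA result, though, it would have to remove most of the current within 30 minutes. The interleaved EGTA cells have the same pipettes, nucleotides and recording duration, yet retain 85%. That puts shared rundown at about 15% at most, far short of an 85% loss. Stable resistances and a settled plateau also argue against deterioration. Selective washout of asynchronous release isn't strictly excluded, and a few low-EGTA recordings would test it, but an 80% loss with nearly intact single-spike release is much more naturally explained by buffering residual calcium.

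I also ask whether EGTA might simply have failed to reach the terminals. The two chelators are similar in size, and EGTA suppresses asynchronous release as strongly as BAPTA does, so it evidently arrives at an effective concentration.

I would infer that synchronous release at these autapses is tightly coupled to calcium entry, with sensors in nanodomains roughly tens of nanometres from the channels. Asynchronous release depends largely on longer-lasting, more widespread residual calcium that accumulates during trains and that either buffer can capture. I wouldn't derive an exact distance or claim separate sensors or vesicle pools from these data, and I wouldn't assign the small 15% decline specifically to EGTA.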